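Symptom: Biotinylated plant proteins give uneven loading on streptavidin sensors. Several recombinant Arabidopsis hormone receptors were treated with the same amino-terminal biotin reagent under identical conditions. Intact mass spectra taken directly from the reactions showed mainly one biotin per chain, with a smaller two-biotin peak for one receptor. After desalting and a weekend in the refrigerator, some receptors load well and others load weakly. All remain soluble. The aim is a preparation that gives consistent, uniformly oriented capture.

The customary fix is to relabel with more of the same reagent, but this does nothing to make the linkage last and may increase attachment elsewhere. Selectivity and stability belong to each protein–reagent pair. Even in the cold, one conjugate may hold while another loses half its label over a weekend. Changing pH between 6 and 8 seldom helps much. Find a reagent for each receptor instead.

1. Verify that each terminus is free. Proline at residue two rules out 2-pyridinecarboxaldehydes (2-PCAs) and triazolecarbaldehydes.
2. Set up a grid of every receptor against several reagents. This step matters most. Include more than one 2-PCA, since close relatives behave differently, and add a triazolecarbaldehyde. An oxazoline, 2-ethynylbenzaldehyde, or benzaldehyde with cyanoborohydride is also worth trying, although these react with lysines too.
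3. React 50 µM receptor with 100 equivalents at 37 °C for 23 hours in pH 7.5 phosphate. Cut ethynylbenzaldehyde to 10–25 equivalents.
4. Acquire spectra, dialyze for 24 hours at 4 °C, and acquire them again. With 2-PCAs, flag peaks 18 Da above the dehydrated product as possible off-target adducts.
5. Calculate single-label yield as one-biotin intensity / summed intensity of unmodified and all modified forms. List multiple labeling separately.
6. If a two-biotin peak remains, the one-biotin species may also be wrongly attached, which would alter its orientation. Digest and map it by tandem mass spectrometry, or switch reagent.
7. Keep samples under dialysis for up to a week at refrigerator and assay temperatures, so released label cannot reattach. Calculate loss as 1 − (labeled fraction now / labeled fraction at the start). For work in plant extracts, add a challenge with 1,000 equivalents of a dipeptide.
8. Choose by the amount of single, terminal label present on the day of capture, and confirm with the biotin version of the reagent. Share a reagent only if every receptor passes.

This guidance rests on a few model proteins with simple labels, so only your grid can show which receptors are affected.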